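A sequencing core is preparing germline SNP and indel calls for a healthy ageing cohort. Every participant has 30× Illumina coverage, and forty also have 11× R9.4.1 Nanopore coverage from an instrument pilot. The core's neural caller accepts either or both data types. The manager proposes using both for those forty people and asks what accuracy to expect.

Question 1: Which reads should the core use?

It should use Illumina alone. Shallow Nanopore evidence confuses good calls, especially indels, and can roughly triple errors despite training on that mixture.

Question 2: When would combining pay?

It pays below about 15× Illumina, or near 30× Nanopore when SNPs or duplications matter.

Question 3: Since laboratories report mixed results, how can the core check?

It should call a held-out truth genome at matching depths, separately and jointly. For each variant type, it should combine only if joint F1 beats the better single platform.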